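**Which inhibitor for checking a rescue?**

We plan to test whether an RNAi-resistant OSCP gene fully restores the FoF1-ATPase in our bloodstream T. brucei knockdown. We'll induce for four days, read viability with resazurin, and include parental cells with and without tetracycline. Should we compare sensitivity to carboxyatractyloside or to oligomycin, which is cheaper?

**Best answer**

Tetracycline's own effects are the usual worry, but your parental controls cover those.

My concern is that "looks normal" will count as success. When a fraction of the activity gives full output, partial function passes for complete function. Badly weakened bacterial signalling kinases, for instance, can still control a reporter gene perfectly. Your cells likewise have ATPase to spare, so a feeble rescue could be declared complete.

Choose carboxyatractyloside, which blocks the ADP/ATP carrier feeding the enzyme. On limited evidence, strong depletion lowers its EC50 tenfold or more, against roughly twofold for oligomycin, leaving far more room to see an incomplete rescue. Why is unproven.

Run rescued and unrescued lines, induced and uninduced, over ten threefold dilutions starting in the millimolar range. Full rescue should abolish the shift. Confirm restored complexes by blue native immunoblot.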